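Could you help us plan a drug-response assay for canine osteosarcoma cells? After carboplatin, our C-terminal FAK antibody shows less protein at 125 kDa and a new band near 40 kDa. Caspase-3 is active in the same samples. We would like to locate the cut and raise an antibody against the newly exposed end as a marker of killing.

Most people would start by mutating predicted caspase sites, but there may be no cut to find. In some lines, genotoxic drugs induce FRNK, a separately transcribed 40 kDa protein matching FAK's C-terminus, while FAK independently declines. Active caspase-3 cannot distinguish these explanations.

First, knock out FAK through an early exon, checking that the canine FRNK region stays intact. Confirm that FAK is gone, then give carboplatin to edited and parental cells. If the knockout still produces the band, shelve the antibody project and measure FRNK's transcript. Map sites only if the band requires FAK.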